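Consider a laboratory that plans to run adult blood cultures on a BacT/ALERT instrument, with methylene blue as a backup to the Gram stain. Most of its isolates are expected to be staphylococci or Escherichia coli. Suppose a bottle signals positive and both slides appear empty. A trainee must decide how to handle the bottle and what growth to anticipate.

Subculture and reload the bottle, and keep candidemia on the list.

1. Why not simply anticipate the usual organisms? Stains miss species unequally. In adult BACTEC cultures negative by Gram and Wayson, about half of isolates are yeasts, nearly all Candida albicans.

2. Does that fraction apply here? It is unverified with these bottles and this backup stain, so it is only a starting point.

3. How should the laboratory check? Tally a year's isolates by species as seen first, seen second or never seen, counting patient episodes too. Keep subculturing throughout.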